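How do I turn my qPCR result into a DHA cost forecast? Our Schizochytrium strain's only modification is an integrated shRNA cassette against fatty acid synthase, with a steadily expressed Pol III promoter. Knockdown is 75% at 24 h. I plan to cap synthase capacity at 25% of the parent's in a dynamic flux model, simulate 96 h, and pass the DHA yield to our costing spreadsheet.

A fixed cap would probably understate late synthase activity and could make your DHA look too cheap. Schizochytrium silencing wears off even with steady promoters, possibly because no RNA-dependent RNA polymerase amplifies it. Providing one regains roughly 20% at 96 h, so use a 20-point loss as a placeholder. Assuming capacity follows mRNA, raise your cap from 25% at 24 h to about 45% at 96 h. The size is uncertain, so recalculate costs for final caps of 30–60%. If profitability flips within that span, measure late mRNA before quoting a price.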